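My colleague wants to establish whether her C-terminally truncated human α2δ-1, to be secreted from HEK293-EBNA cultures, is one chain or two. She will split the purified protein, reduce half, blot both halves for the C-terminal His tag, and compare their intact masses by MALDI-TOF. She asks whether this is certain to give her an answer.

A quick verdict from band positions would wrongly say two chains, because this mostly uncleaved protein drops about 20 kDa on reduction, for unknown reasons. Her plan is sound because it tests whether δ actually leaves. She should expect the lowered band to stay tagged and the mass to hold steady.

Neither measurement gives an exact cleaved fraction, and incomplete reduction could conceal cleavage. If they conflict, reducing under denaturing conditions is the first thing to try. She should proceed, reporting a mostly single-chain product if both tag and mass remain.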